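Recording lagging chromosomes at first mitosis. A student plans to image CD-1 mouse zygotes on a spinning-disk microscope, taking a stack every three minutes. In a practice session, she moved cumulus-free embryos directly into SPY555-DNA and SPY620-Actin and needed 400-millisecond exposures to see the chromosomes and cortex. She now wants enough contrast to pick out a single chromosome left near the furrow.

The practice embryos still had their zonae pellucidae when they met the dyes. Although the zona is permeable to small molecules, its removal is reported to strengthen labeling markedly in mouse zygotes. For a faint target, this should be tried before extra dye or light, either of which can perturb division.

The student should dissolve the zona in acid Tyrode's, retrieve each embryo immediately, and rinse gently through several KSOM drops. Staining takes 1.5 hours in 500 µL KSOM without oil (SPY555-DNA 1:1,000, SPY620-Actin 1:2,000, 37°C, humidified 5% CO₂). The embryos are then mounted with both dyes at 1:1,500 and covered with oil.

The 400-millisecond exposure must now be reconsidered, since saturated chromosome masses could obscure a nearby straggler. A new pilot on zona-free embryos should establish the lowest adequate exposure, and unstained intact and zona-free controls should accompany it to reveal damage.

The improvement rests on one laboratory's unquantified observation. She can measure it as the ratio of background-corrected intensities in zona-free and intact siblings, stained in parallel and imaged at identical, unsaturated settings.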